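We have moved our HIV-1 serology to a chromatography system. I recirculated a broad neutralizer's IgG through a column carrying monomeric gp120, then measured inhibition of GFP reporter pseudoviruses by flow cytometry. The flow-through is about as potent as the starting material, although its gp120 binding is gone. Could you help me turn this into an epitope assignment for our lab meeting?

A quick call of apex, interface or gp41 would wrongly discard the N332 supersite. Your column presents monomers, which may miss around half of broad N332 responses. Titrate the starting IgG on single and double supersite glycan knockouts in at least four diverse Env backgrounds, using the doubles to expose reliance on alternative glycans. Divide each mutant's IC50 by its parent's. Consistent increases indicate N332 dependence, whatever flowed through. Reports of this behavior are uneven, so check column results against knockouts for each donor you run.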